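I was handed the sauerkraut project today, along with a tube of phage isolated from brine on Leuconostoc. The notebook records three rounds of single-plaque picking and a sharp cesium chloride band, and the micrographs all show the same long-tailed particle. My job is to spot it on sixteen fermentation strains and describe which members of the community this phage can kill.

Ordinarily I would spot the panel and put one phage name above the results, but nothing in that notebook counts genomes. Two phages that look identical can share a band and keep sharing plaques. I might be adding their hosts together. There is too little evidence to say how often that happens, so I will check this tube and label my results "brine stock, possibly mixed" meanwhile.

First I need deep sequencing of nuclease-treated particles, with all clean reads assembled de novo. I will go through every viral contig and the unmapped reads, counting complete genomes with their own terminase, portal and capsid genes. If one explains essentially all viral reads, I can call it one phage within my detection limit.

If I find more, I need specific primers for each. I will test several fresh plaque lysates, plus uninfected Leuconostoc in case of a prophage. I will grow and resequence single-marker lysates, and report persistent partners as co-occurring. Cleared strains need dilution plating either way, and a mixture also needs genome-specific qPCR to show me which member increases.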